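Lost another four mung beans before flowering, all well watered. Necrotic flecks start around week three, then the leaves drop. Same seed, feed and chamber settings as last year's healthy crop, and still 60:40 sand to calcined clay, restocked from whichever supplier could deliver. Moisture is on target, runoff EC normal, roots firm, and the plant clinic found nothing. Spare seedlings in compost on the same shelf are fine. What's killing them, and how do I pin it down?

My best bet is the restocked calcined clay. Clays differ considerably between sources, and one can hold and wick water perfectly well yet spot the leaves and kill plants early. The healthy compost plants also point to the medium. The mechanism is less certain, but I'd check manganese first, since some clays release enough to cause flecking and leaf drop without raising runoff EC.

Next most likely is another excess from the new clay or sand, particularly boron, which tends to scorch older leaf margins. Third is a deficiency, because fresh clay can bind phosphorus and some trace elements, while limey sand can lock up iron and zinc.

1. Check the bags against last year's product, and measure pH in the runoff and in each ingredient. Values below about 5.5 favour manganese toxicity, while values above 7.5 suggest lockout. Fizzing in vinegar reveals limey sand.
2. Send affected older leaves and equivalent leaves from the compost plants for a full mineral analysis, including manganese and boron. This is the quickest route to a diagnosis. Manganese at many hundreds of mg/kg, and several times the healthy value, would be persuasive.
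3. Meanwhile, sow five pots each of the current mix, sand alone, the mix with thoroughly leached clay, and last year's mix if any remains. Feed them identically for four to five weeks. Healthy plants in sand alone implicate the clay, while flecking there too implicates the sand.

If manganese is high, change the clay, or hold the pH near 6.5 and omit manganese from the feed, since rinsing alone may not stop its release. Boron usually responds to repeated leaching. For a deficiency, soak the clay in several changes of complete feed before potting, and replace any limey sand.

Move the least affected survivors into compost now, and judge recovery by their new leaves. If you need a crop before the results arrive, use compost or tested sand with perlite. Before trusting a new or treated clay, grow a few plants in it to maturity, because moisture and EC checks can miss the problem. Once you find a clay that works, buy the whole season's supply from one lot and keep a bag back for comparison.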